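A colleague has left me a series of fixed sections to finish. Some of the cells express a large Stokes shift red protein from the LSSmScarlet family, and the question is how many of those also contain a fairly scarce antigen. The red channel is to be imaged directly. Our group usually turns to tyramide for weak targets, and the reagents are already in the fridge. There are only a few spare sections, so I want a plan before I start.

My count depends on the reporter still fluorescing at the end, and our usual tyramide routine starts with hydrogen peroxide to suppress endogenous peroxidase. That step has to go. It is tempting to use 0.3% and call it gentle, but 15 minutes of that at room temperature can leave these proteins completely dark, even the acid-resistant versions. Any cells that did remain visible would tend to be the highest expressers.

I will spend the first spare on a stain that needs no enzyme. It gets three PBS washes of 5 minutes each, an hour in 5% normal serum with 0.3% Triton X-100, the primary, more washes and a secondary carrying a far-red dye. If the antigen is clear, I have my method.

Otherwise I will try amplification with the peroxide block omitted. I need a companion section with tyramide but no HRP conjugate, to see whether the tissue's own enzymes deposit enough dye to matter. If the perfusion was good, much of the blood background will already be gone. I also have to test the development step and keep it short, because that buffer carries around 0.0015–0.003% peroxide and I cannot assume the reporter tolerates it.

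Only unacceptable background would make me restore the block. In that case I would record the red cells first and align the later images to them, or stain the reporter with a validated antibody whose host differs from that of my other primary.

Evidence on dose and on fixed tissue is thin, so each pilot gets photographed before and after, with the same cells and settings, next to a section kept in buffer. I will subtract background from both readings and divide after by before. I will start the series once retention is close to the buffer control and the weakest cells are still there.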